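"Depleting the protein changed nothing, so it doesn't matter." That is the hasty verdict on malaria parasites engineered to lose a transport protein when a drug is withdrawn. But the controls, still on the drug, can already be defective, perhaps because they never make the full amount.

Or take worms fed glucose. Its unmetabolised mirror image, L-glucose, supposedly controls for osmotic stress, yet can trigger the same response where an unrelated solute, sorbitol, does not. Twice, then, a real effect vanishes because the control has travelled alongside the treatment.

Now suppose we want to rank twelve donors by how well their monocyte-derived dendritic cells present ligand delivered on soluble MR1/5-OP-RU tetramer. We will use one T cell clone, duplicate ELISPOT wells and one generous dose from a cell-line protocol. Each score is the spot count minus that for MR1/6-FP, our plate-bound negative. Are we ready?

Ask what tells us that this reference sits at zero. Nothing does. The 6-FP wells are our drug-fed parasites, our L-glucose. Wherever they respond, a donor loses points and may be called a poor presenter.

And they can respond. MR1/6-FP that does nothing on plastic can activate a clone at high doses with dendritic cells. We know this for one clone, and we don't know why.

So first titrate both tetramers with each donor's cells, starting well below 0.1 pM. Compare every control dose with reagent-free cocultures, watching for an upturn. Rank donors at a shared, unsaturated dose where all their controls remain at background.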